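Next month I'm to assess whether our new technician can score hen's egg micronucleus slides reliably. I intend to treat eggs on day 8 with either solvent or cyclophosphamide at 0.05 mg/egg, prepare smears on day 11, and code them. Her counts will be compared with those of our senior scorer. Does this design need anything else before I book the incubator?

The dose is well under 1 mg/egg, but that alone is no warning. I'd worry if a compound were strongly toxic that low and left micronuclei unchanged, since such day-8 negatives can be false. Then I'd range-find again and dose once on day 9, sampling on day 11.

Cyclophosphamide at 0.05 mg/egg induces micronuclei on the usual schedule without marked toxicity, and I only need dependable slides for comparing scorers. I'll book the incubator and keep day 8.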